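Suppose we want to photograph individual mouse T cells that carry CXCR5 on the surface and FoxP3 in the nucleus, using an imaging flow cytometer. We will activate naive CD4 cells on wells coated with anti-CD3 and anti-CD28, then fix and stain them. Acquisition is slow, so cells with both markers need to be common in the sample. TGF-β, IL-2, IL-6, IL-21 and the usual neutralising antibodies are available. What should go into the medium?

Both markers must appear in one cell that starts out naive. The camera changes nothing about that, so derive the medium from what controls each marker.

1. TGF-β present at activation induces both. Supplied a day late, it gives FoxP3 with almost no CXCR5. It therefore goes in at seeding.
2. FoxP3 would seem to call for IL-2, but added IL-2 suppresses CXCR5. The cells' own IL-2 supports FoxP3 without shutting CXCR5 off, so neither supplement nor block it.
3. CXCR5 would seem to call for IL-6 and IL-21, but that pair leaves almost no FoxP3 by day 3.5. Remove both.

What remains is 5 ng/mL TGF-β with anti-IFN-γ and anti-IL-4, conventionally started at 10 µg/mL each. Expect roughly 40% double-positive, Tfr-like cells.

Coat flat-bottom 96-well plates with 2 µg/mL of each activating antibody, and seed 4×10⁴ cells in 200 µL per well. Since double-positives take time to emerge, collect your images on day 3.5 and set the gates on a well lacking TGF-β.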